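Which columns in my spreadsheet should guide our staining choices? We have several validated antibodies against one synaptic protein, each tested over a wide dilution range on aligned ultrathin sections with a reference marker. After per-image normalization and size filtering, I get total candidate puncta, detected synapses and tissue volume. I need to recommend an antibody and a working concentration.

You need all three. Rank the antibodies mainly by detected synapses divided by candidate puncta. Then, for the winner, pick a concentration that keeps detected synapses divided by volume near its maximum.

Using the first ratio for both decisions is tempting, but dilution thins out puncta on and off synapses alike. A hundredfold weaker stain can therefore seem equally specific while synapse density is down roughly two- to eightfold. Support comes only from limited mouse cortex data, so sort your rows by dilution and see whether the first ratio holds steady.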